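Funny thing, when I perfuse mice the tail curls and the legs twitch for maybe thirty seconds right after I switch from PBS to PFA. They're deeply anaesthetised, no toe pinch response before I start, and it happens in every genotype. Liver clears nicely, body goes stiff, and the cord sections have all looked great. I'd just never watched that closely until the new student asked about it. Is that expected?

Yes, that's expected. Those are fixation tremors, which happen when formaldehyde reaches nerves and muscle that are still excitable, making them fire and contract before they're fixed. The movement doesn't need any input from the brain, and a deeply anaesthetised mouse whose blood has already been replaced with PBS isn't feeling it. Most people take the tail curl as a welcome sign that fixative is travelling through the systemic circulation. With a clear liver, a stiff body and good cord sections, you have nothing to change.

For the student, it makes a useful set of checkpoints:

1. Before the first cut, there should be no response to a firm toe pinch on either hind foot. If there is, wait or give more anaesthetic.
2. During the PBS flush, the liver should pale and the outflow from the right atrium should run clear.
3. Within a minute or so of PFA arriving, twitching usually starts and then fades.
4. Over the next few minutes, the neck, limbs and tail should stiffen.

Weak tremors alone don't mean a failed perfusion, so go by clearing and stiffness. If the lungs swell or fluid comes from the nose, the needle has probably crossed into the right side of the heart, so draw it back slightly. Laying the mouse straight before the switch also makes the cord easier to dissect.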